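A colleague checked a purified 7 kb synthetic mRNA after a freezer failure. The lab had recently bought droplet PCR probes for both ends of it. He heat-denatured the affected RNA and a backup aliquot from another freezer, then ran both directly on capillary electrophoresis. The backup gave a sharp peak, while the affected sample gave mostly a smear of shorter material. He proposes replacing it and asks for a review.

Most people would first compare the traces and conclude that the RNA had degraded, and here they would be right. False fragmentation is a concern in multi-region droplet assays, where one-step or two-step reverse transcription can miss part of an intact molecule. Those assays perform unevenly across labs, so check them on RNA of known integrity before use.

He measured the RNA itself, with no copying step, and the backup's sharp peak shows that the run worked. He should replace the damaged stock as proposed.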